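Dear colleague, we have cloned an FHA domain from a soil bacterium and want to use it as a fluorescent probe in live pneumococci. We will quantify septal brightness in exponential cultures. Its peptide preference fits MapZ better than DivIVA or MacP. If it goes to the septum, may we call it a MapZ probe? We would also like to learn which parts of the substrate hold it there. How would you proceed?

Start with phosphosite mutants, because the peptide fit cannot justify that name. In pneumococcus, several FHA domains depend on DivIVA phosphorylation to localize. For the OdhI domain, exchanging DivIVA and MacP motifs weakens recruitment without redirecting it, and residues outside the motif contribute. Treat your domain's preference as a clue only.

Build separate MapZ, DivIVA and MacP mutants with their phosphoacceptor threonines changed to alanine. Check by anti-phosphothreonine blot that the remaining substrates are still phosphorylated, and image each mutant beside wild type. A dominant site's removal should erase most or all septal signal, with little change in the other mutants. This establishes the required site, though a partner could mediate recruitment.

For the contacts, model your domain with each phosphorylated substrate in AlphaFold3 and inspect interfaces beyond the peptide, without choosing the target by docking confidence. Mutate a predicted contact on each side and on both. Measure recruitment, blot for phosphorylation and probe expression, and look for aggregates.

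Make the three alanine strains first, with DivIVA as your leading suspect, and name the probe for the site it requires.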